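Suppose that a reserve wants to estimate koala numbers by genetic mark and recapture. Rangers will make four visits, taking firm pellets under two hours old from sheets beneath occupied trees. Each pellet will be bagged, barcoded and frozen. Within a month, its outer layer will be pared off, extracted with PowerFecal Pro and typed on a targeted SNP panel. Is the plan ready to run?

Begin by asking where the target sits. It covers only the outside of the specimen, yet the whole specimen is being stored for later trimming. Trimming is probably a poor way to separate any film from what lies beneath, since some film stays behind and some underlying matter comes away.

In this census, that would mean few host cells amid plant debris and inhibitors. Whatever the mechanism, freezing and paring leaves around two thirds of loci without a call. Many samples could be discarded, and with them the recaptures on which the estimate rests.

The plan therefore needs one change: the cells must be washed off in the field. Issue tubes wide enough for a pellet to move, each holding 800 µL of CD1 lysis buffer. Rangers add one fresh pellet, shake to rinse its entire surface, and take it out intact. Soaking alone helps little, so fix the time and force of shaking in a small pilot. Freeze the wash at −20°C straight away, transport it frozen, and put only that liquid into the kit's first step.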